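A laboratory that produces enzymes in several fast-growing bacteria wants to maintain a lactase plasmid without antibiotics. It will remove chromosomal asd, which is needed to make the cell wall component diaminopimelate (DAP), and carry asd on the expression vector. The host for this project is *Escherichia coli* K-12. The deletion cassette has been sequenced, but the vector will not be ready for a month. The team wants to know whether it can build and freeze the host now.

Concluding that the deletion must wait for the vector would waste a month. The correct order follows from what a mutant needs to form a colony.

A growing cell needs DAP for its wall, and it has three possible sources: synthesis using a chromosomal gene, synthesis using a plasmid gene, and import. Deleting the last asd copy removes the first. Without the vector, the second is also absent. A colony therefore appears only if import meets demand.

In *Vibrio natriegens*, added DAP does not appear to meet that demand, possibly because uptake is poor, so a complementing gene should precede the final deletion. This host, however, is *E. coli* K-12, in which DAP rescue is well established. The third source is available, and the usual order holds.

Delete asd now, including DAP in the rich recovery medium and plates. Confirm the locus by flanking PCR and sequencing, check that growth requires DAP, and freeze the strain. When the vector is ready, transform it in and select on medium without DAP.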